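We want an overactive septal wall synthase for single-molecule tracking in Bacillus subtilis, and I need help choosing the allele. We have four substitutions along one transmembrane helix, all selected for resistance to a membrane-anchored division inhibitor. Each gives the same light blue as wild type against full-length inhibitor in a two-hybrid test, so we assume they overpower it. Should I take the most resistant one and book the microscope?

Hold the booking, because your most resistant allele may simply be the worst at recruiting the inhibitor. You could spend months tracking an enzyme with ordinary activity. Full-length two-hybrid colour can survive a loss of recruitment, although nobody knows how commonly.

Sort the alleles first. Place each at the native locus and count the fraction of independently marked division rings that contain fluorescent inhibitor. Verify by blot that the fusion is intact and comparably abundant. Rings that assemble but lack inhibitor indicate failed recruitment.

Then trim the inhibitor to a stable piece that still localizes, if it has one. That piece need not block division. Run it beside the full-length version in the two-hybrid assay, and confirm any decrease by co-immunoprecipitation from Bacillus. Also measure cell lengths with no inhibitor present.

Set aside alleles with lost recruitment, reduced segment binding and normal length. Prefer one that makes short cells and still recruits inhibitor, treating it as a candidate for activation. If none qualifies, this collection may not contain the enzyme you need.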